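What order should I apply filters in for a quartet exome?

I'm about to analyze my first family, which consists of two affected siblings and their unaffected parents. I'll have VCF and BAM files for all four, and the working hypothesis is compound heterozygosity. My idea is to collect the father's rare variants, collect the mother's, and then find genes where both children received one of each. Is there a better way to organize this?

Start with the children and leave the parents for later. Pull out all genes where both siblings have the same two or more heterozygous variants at a frequency below 0.01. Don't exclude splice-region variants or genes without a known disorder.

Your order makes the parental VCFs the gatekeepers. When a real allele is missing from one, you lose the causal gene even though the children's calls are perfect. This has occurred with ATG12.

Now annotate origin, holding on to pairs in which one variant appears in neither parental VCF. Opening both parents' BAMs there is worth doing, as the allele can turn up in the reads. Establish segregation with Sanger sequencing, and check suspected splicing changes in RNA.

Your caller may or may not do this often. Using a finished family, inspect parental reads at strong, rare calls found in both siblings and neither parent. Any obvious carrier means you should retire the hard parental filter. For this quartet, go with the children's shared variants first regardless.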